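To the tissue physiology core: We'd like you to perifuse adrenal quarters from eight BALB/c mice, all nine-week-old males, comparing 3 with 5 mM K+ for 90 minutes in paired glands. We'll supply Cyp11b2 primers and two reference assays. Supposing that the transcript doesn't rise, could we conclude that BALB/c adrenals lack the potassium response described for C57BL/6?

Reply: You would be comparing your animals with a benchmark obtained in others, and assigning any gap to the one difference that interests you. When isolated tissue responds only in some kinds of donor, any unmatched characteristic can produce a blank, and the chosen variable gets the blame.

The unmatched characteristic in your request is sex. The roughly twofold rise in C57BL/6 belongs to female fragments. Male fragments of that same strain show no detectable rise with this stimulus, although the evidence is slim and there is no established explanation. We don't know whether BALB/c males behave likewise, but a flat result would look just like that of male C57BL/6 tissue. You could report a strain defect that doesn't exist. Nor would it show that the living mice can't respond, since males do raise aldosterone when fed extra potassium.

Please send about six age-matched females of each strain, so that we can run them side by side. Give them all a diet below 0.02% potassium the night before, to match the established procedure, even though that step hasn't been tested separately. Any males should form their own groups. If the C57BL/6 females shift by about one cycle and the BALB/c females shift significantly less, you will have evidence of a strain difference under these conditions.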